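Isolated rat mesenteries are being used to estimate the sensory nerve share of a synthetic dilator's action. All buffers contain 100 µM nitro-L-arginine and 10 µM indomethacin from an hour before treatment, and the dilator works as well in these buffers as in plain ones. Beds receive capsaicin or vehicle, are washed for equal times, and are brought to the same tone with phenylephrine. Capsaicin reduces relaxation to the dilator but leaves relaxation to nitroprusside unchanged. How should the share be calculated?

Let V be percentage relaxation after vehicle and C be that after capsaicin. Approximately, V − C = N + E, where N is the lost neural contribution and E is the net loss through endothelial nitric oxide (NO) and prostanoids.

E matters when a dilator relies on those pathways. Capsaicin makes nerves release the peptide CGRP, which can remove nearly all stimulated NO production over an hour. Because prostanoids then sustain the acetylcholine response, a normal acetylcholine test cannot establish that E is zero.

Here, nitro-L-arginine blocks NO synthase and indomethacin blocks prostanoid synthesis in both groups throughout. Capsaicin has no NO production to suppress and no prostanoid production to recruit. The dilator also keeps its full effect under these inhibitors, so it needs neither pathway. E is therefore negligible, and the unchanged nitroprusside response argues against a general failure of the muscle to relax.

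It follows that N ≈ V − C, and the conventional estimate applies:

Sensory nerve share (%) ≈ 100 × (V − C) / V.

Calculate this from the existing group means and report it with its uncertainty. No additional NO experiment is needed.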